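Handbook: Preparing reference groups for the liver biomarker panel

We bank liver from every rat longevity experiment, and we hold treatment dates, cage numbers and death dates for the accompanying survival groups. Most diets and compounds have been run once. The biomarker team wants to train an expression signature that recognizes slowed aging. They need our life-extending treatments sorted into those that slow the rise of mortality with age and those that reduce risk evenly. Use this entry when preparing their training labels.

Release a label only after independent cohorts support it. Sorting treatments by whichever Gompertz parameter reaches significance can train the signature on accidents of one cohort, because that verdict can change sharply even when the hazard ratio repeats.

1. Count the independent cohorts for each treatment. If there is just one, enter "extends survival, unclassified" and withhold it from training, regardless of significance. Neither large groups nor cage resampling captures cohort-to-cohort variation.

2. Record Cox hazard ratios and Kaplan–Meier plots as the main findings, since they do not depend on apportioning the benefit.

3. Model each cohort separately as h(t) = a·exp(bt). With flexsurv, run `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = rats, dist = "gompertz")`. Use rats alive when treatment began, and make that day zero in both arms so that their baselines refer to the same moment.

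4. Tabulate the rate, a, together with the doubling time, ln(2)/b, where b is the shape. Include intervals. Either number misleads alone, because for a fixed benefit a higher fitted baseline forces a shallower slope.

5. Compare fitted curves with observed ones, refit with delayed entry, and refit with the longest survivors censored. This exposes dependence on the earliest or latest deaths. Opposing shifts in a and b may be mere compensation. Passing these informal checks does not waive step 1.

6. Compare treatment effects on slope across cohorts using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for log baseline. Values beyond about ±2 indicate disagreement. Assign a class only where direction and size recur, and write "unchanged" only where intervals sit tightly around zero.

Nobody knows how often such labels fail, as the evidence is confined to a little work in female mice. Keep diet and housing records with each label, since disagreement could also reflect real dependence on conditions.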